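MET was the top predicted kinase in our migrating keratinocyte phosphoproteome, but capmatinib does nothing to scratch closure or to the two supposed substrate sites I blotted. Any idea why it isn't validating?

My best bet is that the prediction picked up a real tyrosine kinase signal and gave it the wrong name. Tyrosine kinases have overlapping motifs, so MET can rank first on sites phosphorylated by others. In migrating keratinocytes, EGFR is the strongest candidate, followed by SRC family kinases and FAK. Keratinocytes express MET, but its ligand HGF comes mainly from fibroblasts, so it may be idle in a monoculture.

The score could also be thin. Look at which sites produced it, and rerun with curated substrates and a background of tyrosine sites only. If it rests on a handful of sites that also match EGFR or SRC, there was little evidence for MET specifically. If you used GPS 5.0, check that overlap on the low threshold too, since stricter cutoffs tend to make its tyrosine kinase substrate sets more alike.

Less likely, the capmatinib isn't working. One blot separates this from inactive MET. Run unscratched and scratched cells alongside cells given HGF at about 50 ng/mL for 10 minutes, each with or without an hour's pretreatment with 100 nM capmatinib, and probe for MET pY1234/1235 and total MET. If only HGF gives a signal and the drug removes it, you can drop MET. If that signal survives, replace the stock. If scratching activates MET and the drug blocks it, MET is active but dispensable for your readouts, possibly because EGFR compensates. Make many scratches per dish so that the resting monolayer doesn't swamp the edge cells.

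In the same experiment, try 1 µM erlotinib for EGFR, 1 µM saracatinib for the SRC family and 1 µM PF-573228 for FAK. Blot your two sites after an hour, with EGFR pY1068, SRC pY419 and FAK pY397 to confirm inhibition, and follow closure over 12 to 24 hours. Confirm any hit with a second inhibitor or knockdown, since these can all slow closure for other reasons.

Check your medium as well. EGF and pituitary extract can drive closure strongly enough to hide a MET contribution, so withdraw them overnight and include an erlotinib plus capmatinib condition.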